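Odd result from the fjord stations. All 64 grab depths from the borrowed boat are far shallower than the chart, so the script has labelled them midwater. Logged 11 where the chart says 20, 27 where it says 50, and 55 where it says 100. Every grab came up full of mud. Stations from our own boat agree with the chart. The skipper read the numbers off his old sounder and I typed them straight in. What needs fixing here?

The old sounder is almost certainly reading in fathoms. One fathom is 1.8288 m, so your 11, 27 and 55 become 20.1, 49.4 and 100.6 m, matching the chart. The mud confirms that the grabs reached the bottom.

Keep the typed values in their own column with the unit recorded, multiply all 64 by 1.8288 into a new depth column, and rerun the script. Apply this only to the borrowed boat's stations. Ask the skipper to confirm the unit setting, and whether the sounder reads from the transducer or the waterline. If it's the transducer, add its depth after converting, and correct for tide if you need depths relative to chart datum.

Then plot converted depths against charted ones. They should sit close to the one-to-one line. A few may still disagree on the steep fjord sides, where a little drift changes the depth a lot, so check their positions before altering anything.

I'd also have the script label any successful grab as seabed, and use the depth comparison only to raise a warning. That way a bad depth can't put a mud sample in midwater. If you've already shared these depths or used them to assign depth bands, update those too, and add a units box to the field sheet before you borrow the boat again.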